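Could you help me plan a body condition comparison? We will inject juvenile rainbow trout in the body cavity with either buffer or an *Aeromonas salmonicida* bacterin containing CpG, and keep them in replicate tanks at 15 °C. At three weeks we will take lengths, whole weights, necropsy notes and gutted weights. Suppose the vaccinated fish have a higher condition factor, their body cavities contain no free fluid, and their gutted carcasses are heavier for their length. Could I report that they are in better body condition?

Yes, with those findings you could.

Condition factor can mislead with this vaccine. About three weeks after receiving the bacterin with CpG, most juvenile trout at 15 °C have abdomens distended with fluid. Their condition factor is higher too, probably because of what the fluid weighs, so reacting fish can appear to be thriving. In the case you describe, however, there is no fluid, and the advantage remains after gutting. Abdominal fluid cannot account for a heavier empty carcass, so the ordinary analysis applies.

1. Calculate each fish's condition factor as K = 100 × W / L³, where W is whole weight in grams and L is length in centimetres. Use the same length measurement, such as fork length, throughout.

2. Repeat the calculation with the gutted weights you are already collecting.

3. Average both versions of K within each tank. If each tank holds one treatment, the tanks are your replicates.

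4. Subtract the buffer group's mean from the vaccinated group's mean for each version, and give a confidence interval based on the variation among tanks.

5. Present lengths and weights beside those differences, so that readers can see the sizes of the fish being compared.

6. State that necropsy showed no abdominal fluid, and tie your conclusion to the three-week sampling.

You have no fluid weight to correct for, and you need no additional examination to answer this question. If the results come out as you suppose, report the higher condition factor as a real gain in body condition.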